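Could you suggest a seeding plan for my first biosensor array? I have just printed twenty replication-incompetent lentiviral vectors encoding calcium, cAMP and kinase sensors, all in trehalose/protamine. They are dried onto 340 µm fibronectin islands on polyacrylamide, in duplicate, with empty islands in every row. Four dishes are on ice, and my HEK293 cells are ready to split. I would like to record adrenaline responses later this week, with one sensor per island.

The usual plan would be to wash off loose vector, seed, and wash again, yet each wash can put more sensors on the wrong islands. You might expect vector to diffuse everywhere unless removed, but it appears to remain largely on the surface. Flowing liquid may dislodge it, or shift barely attached cells that carry it.

Seed today, and skip both washes. Add your suspension gently in complete medium, aiming for about 40% confluence. Let the dishes stand untouched at room temperature for 30 minutes, then ease them into the incubator at 37 °C and 5% CO₂, still in that medium. The polyacrylamide will restrict growth to the islands.

Record on day two or three, when perfusion is fine. Count what proportion of cells on empty islands are fluorescent, and check that cells within each sensor island respond together. If mixing is high, look first at pipetting and overgrowth.

This advice rests on one laboratory's observations, with no figure for the penalty. If you doubt it, rinse one of your four dishes and compare.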